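A system that is nominally inactive may be full of active product. Plant cells carrying a hormone-triggered luciferase gene make some enzyme with no hormone at all. After a night's rest they glow so brightly that induction barely shows, probably because old enzyme has piled up. A switch's position doesn't tell you what is in stock.

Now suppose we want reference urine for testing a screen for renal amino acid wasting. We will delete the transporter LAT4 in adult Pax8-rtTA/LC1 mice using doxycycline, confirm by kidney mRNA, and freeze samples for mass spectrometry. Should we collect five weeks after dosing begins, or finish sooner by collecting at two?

Again we are trusting a switch, although anything made beforehand can go on working. The deleted gene corresponds to the unstimulated reporter, and old LAT4 to the stored enzyme. Two weeks in, the mRNA has largely gone, but roughly 70% of cortical protein remains. Our reference urine would look too healthy, and we might reject a good screen.

The plant biologist shortens the wait because that stock is growing. Ours is shrinking, so choose five weeks. Give doxycycline on days 0–10 and 28–30, and verify about 90% protein loss in separately dissected cortex. Since ordinary chow reveals little wasting even then, put a group of knockouts and controls on 40% casein by day 28.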